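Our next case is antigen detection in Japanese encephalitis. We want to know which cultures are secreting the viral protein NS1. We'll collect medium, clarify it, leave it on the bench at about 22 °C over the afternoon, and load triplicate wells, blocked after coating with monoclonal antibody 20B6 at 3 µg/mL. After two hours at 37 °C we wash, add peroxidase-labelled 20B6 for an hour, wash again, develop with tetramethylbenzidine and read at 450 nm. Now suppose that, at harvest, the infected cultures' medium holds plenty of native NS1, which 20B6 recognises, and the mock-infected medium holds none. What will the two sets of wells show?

An NS1 molecule pairs with a partner inside the infected cell and is secreted as a larger assembly of dimers, typically a hexamer. It therefore enters the medium carrying several copies of the 20B6 epitope. This matters because the same antibody must both capture and detect it. Clarification removes cells and debris but leaves the soluble assembly behind.

It then spends the afternoon at 22 °C. If it fell apart into monomers, the coating antibody would occupy each molecule's only epitope and the labelled antibody would find nothing to bind. With NS1 plentiful, nearly all of it would have to dissociate to erase the signal. Yet the dimer is held together by an extensive, intertwined interface, resists even SDS, and generally needs strong heating or acid to split. Having accumulated in culture at about 37 °C, it experiences the bench as a milder environment. Medium losing carbon dioxide becomes somewhat alkaline, but hardly enough to denature it.

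During the two hours at 37 °C, the assembly binds the coated surface. Neighbouring capture antibodies may occupy more than one epitope, but are unlikely to reach those facing the solution. After the wash, labelled 20B6 binds these free sites, so NS1 is still in a detectable state when measured.

The infected-culture wells should turn blue with tetramethylbenzidine, then yellow on acid stopping, and give absorbance at 450 nm well above background. The mock wells should remain nearly colourless. The assay should identify the secreting cultures as planned.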